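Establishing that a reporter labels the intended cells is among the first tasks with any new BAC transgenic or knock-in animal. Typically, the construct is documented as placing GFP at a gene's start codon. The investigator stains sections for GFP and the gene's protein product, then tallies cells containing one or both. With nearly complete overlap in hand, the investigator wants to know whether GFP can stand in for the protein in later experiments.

Such overlap can arise in two ways. The reporter may be faithful, or it may retain an in-frame native fragment that the antibody binds, so that one molecule produces both signals wherever it is expressed. Counting cannot distinguish these cases, and the frequency of the second is unknown.

Begin by comparing single confocal planes from transgenic and nontransgenic tissue at ordinary and raised gain. A nuclear antigen that now follows GFP into the cytoplasm is suspect. Then sequence the genomic junction between the 5′ untranslated region and GFP, checking its translation against the immunogen. Test any fusion by expressing and staining it in other cells.

Recognition makes the overlap uninformative, although the reporter may still be good. Stain for an independent cell-type marker, M, together with native protein in nontransgenics and GFP in age-matched transgenics. For each label X, compare N(X+ and M+)/N(X+) and N(X+ and M+)/N(M+) between groups, spanning a change in native expression. Matching values support agreement between populations without proving it for individual cells.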